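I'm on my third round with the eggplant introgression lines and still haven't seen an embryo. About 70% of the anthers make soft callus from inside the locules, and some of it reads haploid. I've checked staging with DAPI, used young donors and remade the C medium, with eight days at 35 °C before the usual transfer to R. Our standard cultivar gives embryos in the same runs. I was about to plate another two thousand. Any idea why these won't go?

Most likely C medium doesn't suit these genotypes, since your control works and the haploid readings show microspores dividing. Some lines that only callus on C form embryos directly on an auxin-free medium, so hold off on the two thousand and test that first.

- Chill buds at 4 °C for 24 hours, then plate on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Keep your heat step and transfer to R. It may not suit every line, so compare with C using three dishes of 15 anthers each. Look for embryos within about a month, and scale up from that yield.
- Meanwhile, move fresh callus to MS with 4 mg/L zeatin and 0.2 mg/L IAA, at 25 °C in light. Subculture every three weeks, allow a few months, and root shoots without hormones.
- Keep diploid calli too, as many may have doubled spontaneously. Check all regenerants for ploidy and with markers heterozygous in the donor, tracking each callus separately.
- If the new medium fails, test about 100 anthers per treatment on C with 2,4-D at your current level, one fifth and one tenth, since excess auxin may favour callus.

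If none of this works, selfing with marker selection will fix the introgressions.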